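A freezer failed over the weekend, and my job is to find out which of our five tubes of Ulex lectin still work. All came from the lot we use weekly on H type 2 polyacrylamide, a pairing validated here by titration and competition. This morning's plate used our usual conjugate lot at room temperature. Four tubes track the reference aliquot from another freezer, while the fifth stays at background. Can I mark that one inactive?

A blank on a single carrier would worry me if I were deciding which glycans a protein recognizes. A real ligand can be missed because of how its conjugate presents it. For that sort of claim I'd want polyacrylamide and albumin versions, a run at 4°C and some natural material before accepting a negative.

Here, though, the protein and conjugate are an already validated pair. The reference aliquot bound that very coating this morning, at the same temperature, so the presentation suits this lectin. What varies between the wells is the tube the protein came from. An albumin conjugate wouldn't help me decide anything.

I'll handle it as an ordinary activity check. I'll subtract the carrier blank, compare each dilution curve with the reference, and apply our normal acceptance limits. I'll also repeat the fifth tube from a fresh dilution to rule out a pipetting slip. If it stays flat, I'll log it as inactive in this assay and discard it. The tubes that pass can go back into use.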